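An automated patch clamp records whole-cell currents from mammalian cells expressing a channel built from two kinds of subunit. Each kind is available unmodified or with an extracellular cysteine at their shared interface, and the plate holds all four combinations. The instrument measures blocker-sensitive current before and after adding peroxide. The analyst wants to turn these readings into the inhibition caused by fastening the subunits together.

The current left after oxidation reflects every reaction that occurred, including those at cysteines that never found a partner. Let R be current after treatment divided by current before. Assign remaining fractions w to the native channel, a and b to the individual cysteines, and L to linking. If they act independently, then:

R_wildtype = w

R_single1 = wa

R_single2 = wb

R_double = wabL

Dividing by wild type therefore yields abL. Peroxide can push a or b well below one, in a way DTT does not reverse, which inflates the apparent inhibition. Solving for the link gives:

1 − L = 1 − (R_double × R_wildtype) / (R_single1 × R_single2)

Independence is only approximate, because a thiol consumed by side oxidation cannot also link. The best measurement thus keeps w, a and b near one. In fresh wells, try 1 µM copper sulfate for about 40 seconds, wash, and confirm that the persisting change reverses with one minute of 10 mM DTT. Support for this dose is limited to one pair, so check all three controls and use the reagent that perturbs them least.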